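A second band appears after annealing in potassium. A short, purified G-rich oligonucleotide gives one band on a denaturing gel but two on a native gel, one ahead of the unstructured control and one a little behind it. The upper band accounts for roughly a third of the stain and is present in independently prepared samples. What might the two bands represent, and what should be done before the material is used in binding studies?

The fast band is most likely a compact intramolecular quadruplex. The slower one could be a dimer, either two stacked quadruplexes or a fold shared between strands, or a second monomer fold. If your sequence has runs of two guanines, loop arrangement alone can put a two-tetrad monomer just behind the unfolded strand, where dimers also run. The single denaturing band argues against a synthesis impurity.

To distinguish them, anneal at about 1, 10 and 100 µM in the same buffer and load equal amounts of DNA, with 10 to 20 mM KCl in both gel and running buffer. An upper band that grows with concentration indicates association. A constant ratio suggests alternative monomer folds, which native mass spectrometry or size exclusion with light scattering can check.

Resolve this before measuring binding, since a third of the material in another form could distort both affinity and stoichiometry. Try heating at 1 to 5 µM to 95°C for five minutes, then compare snap cooling with slow cooling. If it is a dimer, lower potassium can help where the assay allows it. Failing that, isolate the monomer by size exclusion, or add flanking thymidines to discourage stacking and confirm by CD that the fold is retained.

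Finally, rerun the preparation after holding it at the assay concentration for the length of an experiment. If the upper band returns, report affinities as apparent values for the mixture.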